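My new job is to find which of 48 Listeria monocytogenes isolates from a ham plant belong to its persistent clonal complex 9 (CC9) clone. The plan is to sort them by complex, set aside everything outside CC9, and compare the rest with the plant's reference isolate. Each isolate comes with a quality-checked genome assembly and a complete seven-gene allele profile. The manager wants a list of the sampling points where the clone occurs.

The usual approach is to sort by complex and drop whatever is not CC9. Its flaw appears when the sorting rests on qPCR: members of a CC9 clone can lack the target, lmo1118, and test negative, while weak signals can point to the wrong complex.

My sorting rests on complete housekeeping gene profiles from genomes. Those seven genes define the complex, so an isolate without lmo1118 still comes out as CC9, however and wherever the gene went missing. I also have no amplification signal to interpret. Every isolate I set aside will have been positively identified as something else, and the plan is sound as written.

First, I will look up each seven-gene profile in the Listeria multilocus sequence typing (MLST) database and record its sequence type and clonal complex.

Second, I will keep all isolates assigned to CC9, including sequence types other than ST9 that belong to that complex. I will set the others aside under their own assignments.

Third, I will run whole-genome MLST on the CC9 assemblies together with the plant's reference. This is the planned comparison, and it distinguishes the resident clone from any other CC9 strains that have entered the building.

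Fourth, I will calculate pairwise allele differences, cluster the isolates, and apply our usual relatedness criterion to identify the group containing the reference.

Finally, I will join that group to the sampling records, so that each member has a location and a date. Where a sampling point has several members, I will list it once with all its dates, which shows the manager where the clone recurs.

I will go ahead with the existing files, exclude the isolates assigned outside CC9, and send the manager the sampling points of those that cluster with the reference.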